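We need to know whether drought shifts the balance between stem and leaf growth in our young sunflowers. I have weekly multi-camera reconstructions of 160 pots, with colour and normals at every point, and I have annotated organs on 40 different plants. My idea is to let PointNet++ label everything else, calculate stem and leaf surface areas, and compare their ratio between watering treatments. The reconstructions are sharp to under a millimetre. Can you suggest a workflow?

First get the stems labelled reliably by searching training jitter far above your reconstruction error. With 40 annotated plants the network may overfit, and each stem patch mistaken for leaf distorts both sides of your ratio. Submillimetre jitter is unlikely to help. Noise that obliterates organ outlines can add on the order of 15 points of stem F1, probably by discouraging memorised positions.

1. Reserve validation and test plants covering both treatments and several ages.
2. Normalise heights to one, saving the scale factors, and calculate normals.
3. Redraw independent, unclipped Gaussian noise for all coordinates whenever a training cloud is read. Retain the original colours, normals and labels.
4. Sweep σ through 0, 0.02, 0.04, 0.08 and 0.12, and further if validation stem F1 keeps improving. Average several seeds and take a value on the plateau.
5. Predict on noise-free clouds, restore their scale and calculate areas.

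The benefit is not established for sunflowers, so check your test plants' ratios against those from manual labels. Then compare treatments, allowing for repeated measurements of each pot.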